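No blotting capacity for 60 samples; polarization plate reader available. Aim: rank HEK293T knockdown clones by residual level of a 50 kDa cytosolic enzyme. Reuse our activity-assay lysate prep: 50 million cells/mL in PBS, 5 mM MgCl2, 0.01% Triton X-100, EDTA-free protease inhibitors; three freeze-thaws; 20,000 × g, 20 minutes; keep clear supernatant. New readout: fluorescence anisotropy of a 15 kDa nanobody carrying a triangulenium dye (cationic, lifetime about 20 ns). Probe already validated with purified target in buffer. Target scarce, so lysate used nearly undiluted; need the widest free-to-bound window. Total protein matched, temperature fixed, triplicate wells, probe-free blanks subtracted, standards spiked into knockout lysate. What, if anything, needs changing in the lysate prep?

Your prep was built to keep an enzyme active, and for that it hardly matters what else stays in the supernatant. Anisotropy also responds to anything that slows the probe, so the other contents now count.

The probe itself is well matched. I estimate rotational correlation times of about 6 ns free and 25 ns bound, which with a 20 ns lifetime give roughly 23% and 56% of the limiting anisotropy. Your lysate should contain around 5–10 mg/mL protein, too little to raise viscosity much. The Triton is just below its critical micelle concentration, so micelles should be scarce, and your blanks should handle autofluorescence and scatter.

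What about RNA? Freeze-thawing releases it, magnesium keeps ribosomes intact, and 20,000 × g leaves most of them in solution. At 10–20 pg per cell, you could have 0.5–1 mg/mL, or millimolar nucleotide against presumably nanomolar probe. Triangulenium dyes are flat cations that can stack on and intercalate into nucleic acids. The salt in PBS will weaken that attraction, but cannot be relied on to overcome such an excess, and validation in buffer never tested it.

A probe stuck to a ribosome is practically immobile over 20 ns, so it would look more bound than the real complex. Just 10% sticking would raise the baseline by nearly a quarter of your window, ignoring any quenching. Probe-free blanks cannot see this. Knockout-lysate standards would account for the average offset, but would not restore the window, and matching protein does not match RNA between clones. With a scarce target, that variation could reorder your ranking.

I would therefore add a nuclease digestion after the last thaw and before the spin. Use Benzonase plus RNase A for about 30 minutes at room temperature, since PBS partly inhibits Benzonase, and treat samples and standards identically. Before processing all 60, compare digested and undigested knockout lysate with and without spiked target, looking for a baseline near the buffer value and a preserved binding response. Keep the rest of the prep as it is.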